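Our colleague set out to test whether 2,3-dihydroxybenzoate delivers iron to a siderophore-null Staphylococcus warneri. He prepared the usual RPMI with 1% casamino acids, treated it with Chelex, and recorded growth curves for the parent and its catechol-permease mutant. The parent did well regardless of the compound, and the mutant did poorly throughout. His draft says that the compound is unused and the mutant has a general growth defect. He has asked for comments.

Repeat the assay without casamino acids before drawing either conclusion. This hydrolysate can contain catechol-like substances that feed iron through the very permease he deleted. That alone could explain both observations: the parent already has a carrier and needs no more, while the mutant cannot use it. Chelex offers no assurance, since its job is to bind metals.

He should begin with a diagnostic plate containing no test compound. Washed cells of both strains go into plain RPMI and supplemented RPMI, each with and without about 20 µM FeCl₃. If the supplement puts the parent ahead and iron lets the mutant catch up, a hidden ligand is likely, and he should confirm by complementing the permease. If the mutant still lags with iron, another defect remains plausible.

Next comes the working medium. Plain RPMI is best if it gives enough growth with iron. Otherwise, he should add the smallest adequate amount of filter-sterilized purified amino acids, including all those the strain requires, and validate that recipe too. Should he need the hydrolysate, he must keep to one lot and raise heat-inactivated horse serum through roughly 0.05–0.2% until unaided parent growth stops but 50–200 µM norepinephrine restores it. A different lot or organism needs a fresh titration.

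He can resume once neither strain grows well without ligand, excess iron supports both, and norepinephrine helps only the parent. The medium should stay near neutral, because acidity allows ferrous iron uptake. For each strain, he should then take blank-corrected OD with dihydroxybenzoate minus that without it. Uptake belongs to the permease if this difference falls in the mutant and recovers on complementation.

The revised draft should avoid naming a contaminant. The active substance is unidentified, support comes from just two staphylococcal species, and only his own controls can show whether his bottle is affected.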